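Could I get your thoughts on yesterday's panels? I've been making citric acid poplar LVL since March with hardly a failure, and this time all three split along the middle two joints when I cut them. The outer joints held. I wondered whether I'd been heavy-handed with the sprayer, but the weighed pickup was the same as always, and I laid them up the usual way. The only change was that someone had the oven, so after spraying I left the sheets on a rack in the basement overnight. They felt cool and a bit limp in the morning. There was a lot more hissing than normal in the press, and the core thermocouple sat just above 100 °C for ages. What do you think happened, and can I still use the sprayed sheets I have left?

The sheets almost certainly went in too wet, and yes, the leftovers should be fine once dried. A cool basement removes little water, and citric acid holds on to it. The hissing and the plateau near 100 °C were that water boiling off, so the middle joints had too little time hot enough to cure, and trapped steam may have opened them on release. The outer joints held because they heated first. With normal pickup, your spraying isn't the problem.

For the next run, I would do this:

1. Check the sheets for mould, and weigh a few.
2. Dry them with air on both faces at your usual oven setting, or about 60 to 80 °C, until they reach your normal pre-press weight. Without that figure, dry until the weight levels off.
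3. Press promptly or bag them once cool. Don't respray, because the acid is still there.
4. Make one panel first, checking that the core passes 100 °C as quickly as it used to. If it lags, extend the cycle to give the usual time at curing temperature, and release the pressure slowly.
5. Cut it through the centre once cool.

If that panel splits despite a normal trace, the acid may have soaked in too far overnight, so give the rest a light extra coat and redry. Keep these panels labelled separately in any strength comparison.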